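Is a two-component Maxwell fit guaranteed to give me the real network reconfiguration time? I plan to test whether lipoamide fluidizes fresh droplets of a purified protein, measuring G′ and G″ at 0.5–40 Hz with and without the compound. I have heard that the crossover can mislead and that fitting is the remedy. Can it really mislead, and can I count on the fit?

Yes, it can mislead. With two times at least fivefold apart, the inverse crossover favors the shorter once the fast mode has over roughly a quarter of the slow mode's viscosity. Changing that balance could mimic faster relaxation.

And yes, fitting is practical for simple droplets in your range, although nobody has shown that it captures true reconfiguration better.

Fit both moduli together with one Maxwell component, then two. If two clearly do better, compare the slow times of treated and control droplets, with uncertainties, and describe a clear decrease as faster stress relaxation.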